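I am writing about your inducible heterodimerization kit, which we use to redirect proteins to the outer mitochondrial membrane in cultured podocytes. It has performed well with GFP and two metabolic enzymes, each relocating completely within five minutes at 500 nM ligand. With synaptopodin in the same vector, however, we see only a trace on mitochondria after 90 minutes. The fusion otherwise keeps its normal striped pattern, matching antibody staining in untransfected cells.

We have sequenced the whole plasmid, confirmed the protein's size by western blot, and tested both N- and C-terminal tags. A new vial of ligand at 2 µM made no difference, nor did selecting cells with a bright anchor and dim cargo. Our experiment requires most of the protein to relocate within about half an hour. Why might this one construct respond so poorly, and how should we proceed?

The likeliest explanation is that synaptopodin is bound too tightly to the actin cytoskeleton to reach the mitochondria. Dimerization captures molecules that diffuse to the anchor, so relocation is limited by how quickly they leave their existing sites. The normal stripes suggest that your fusion is well incorporated with actin and alpha-actinin, and your controls argue strongly against problems with the ligand, construct or anchor supply.

I would briefly depolymerize actin so that the anchor can capture the released protein. Add 500 nM latrunculin A together with your usual ligand and image every minute for about 15 to 20 minutes. Once the stripes disperse and the fusion reaches mitochondria, wash three times with warm medium containing ligand, leave the cells in it, and keep imaging, since actin regrowth begins within minutes. This could fit your half hour, but synaptopodin in podocytes may need different timing or about 1 µM latrunculin. You will be studying cells recovering from actin disruption, so run the same pulse and washout without ligand.

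You can also photobleach a few stripes and follow recovery for 30 minutes. Little recovery would support slow release, in which case more ligand will not help, but substantial recovery does not rule out retention by actin. If the fusion becomes diffuse in latrunculin and still fails to relocate, the tag may be inaccessible, and a longer flexible linker of 20 to 30 residues is worth trying. That is less likely given that both termini failed.

If actin must stay intact and your aim is rapid loss of function, I would switch to a degron such as dTAG or AID2, which does not depend on the protein diffusing to an anchor. Measure the depletion time, since cytoskeletal proteins may take longer than 30 minutes. With either approach, tag the endogenous gene or use a knockout background, because untagged synaptopodin would otherwise remain functional.

If you need synaptopodin on mitochondria without latrunculin, try adding ligand from the start of expression to capture new protein before it incorporates, at the cost of acute timing. To retain that timing, use a fragment with weaker actin binding.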